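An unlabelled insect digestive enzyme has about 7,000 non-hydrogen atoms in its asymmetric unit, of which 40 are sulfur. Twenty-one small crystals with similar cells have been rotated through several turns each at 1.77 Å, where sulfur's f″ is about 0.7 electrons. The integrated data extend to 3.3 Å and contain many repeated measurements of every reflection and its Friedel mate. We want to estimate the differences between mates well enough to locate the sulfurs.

Conventional merging trusts repetition, which removes only random error. The signal is ΔF/F ≈ √(2 × 40/7000) × 0.7/6.7 ≈ 1%, taking 6.7 electrons per typical atom. Averaging n measurements leaves fractional error √(σ²/n + s²), where σ is random error and s is persistent scaling error. If s approaches 1%, no n suffices.

Therefore reduce s first. Before rejecting or adding crystals, merge everything in phenix.scale_and_merge, mates separate, using its local scaling and anomalous weighting. Then push n into the hundreds. The gain is thinly documented, so compare half-set anomalous correlations against AIMLESS.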